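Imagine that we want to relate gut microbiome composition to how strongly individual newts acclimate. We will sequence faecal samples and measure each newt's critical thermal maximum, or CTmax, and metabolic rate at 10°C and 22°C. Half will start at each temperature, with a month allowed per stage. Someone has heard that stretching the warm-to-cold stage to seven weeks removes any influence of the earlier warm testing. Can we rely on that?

Seven weeks is a sensible thing to try, but you would have to show that it works.

Consider what happens with a month. Killifish that have been acclimated and tested warm come out of their cold period with a CTmax around a degree higher than fish tested cold first. Their cold metabolic rate is lower, too. In the warm, you cannot tell the orders apart. With no opposing shift to cancel it, the cold difference goes straight into each animal's response, strongly for CTmax and more mildly for metabolism. If newts do likewise, and that is an if, we would be seeking bacterial correlates of our own timetable.

So we begin by choosing the largest gap we could tolerate. Then we take about thirty matched spare newts. Fifteen stay at 10°C. Fifteen get the month at 22°C, one CTmax trial and the proposed seven weeks at 10°C. We measure both traits in both groups on the same days and calculate confidence intervals for the differences. The whole interval must lie within our tolerance. A nonsignificant result with a wide interval will not do.

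If the schedule passes, we can use both orders, with as few early warm trials as possible. We fit temperature, order and their interaction, contrast the orders at each temperature, and see whether any microbiome association holds within each order. Do not take comfort from agreement at 22°C, which says nothing about 10°C. Nor would disagreement at 10°C identify the unbiased group.

There is another promising option, well suited to comparing individuals: hold everyone cold for about eight weeks, test, and test again after about four weeks warm. Under either plan, some newts stay at constant temperatures so that we can see drift and retesting effects.

For this project, then, we pilot the seven weeks, and unless it passes, every newt starts cold.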